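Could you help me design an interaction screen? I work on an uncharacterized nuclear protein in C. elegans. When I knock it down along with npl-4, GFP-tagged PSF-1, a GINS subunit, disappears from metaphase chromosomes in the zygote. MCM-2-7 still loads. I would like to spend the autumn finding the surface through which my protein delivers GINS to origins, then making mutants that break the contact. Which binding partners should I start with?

The natural first move is to test fragments against the four GINS subunits, but that assumes your protein recruits GINS. Your metaphase images cannot establish this. Embryos lacking SLD-2 look the same at mitosis, yet they recruit GINS in S phase and fail at helicase activation. Settle the step before choosing partners.

1. Add a histone marker and knock down your gene alone. Run untreated embryos, cdc-45 RNAi for failed assembly, and an mcm-10 deletion for delayed activation.
2. Follow the female pronucleus from the close of meiosis II. DNA unwinding normally opens these chromosomes quickly, so either failure keeps them compact and makes bound PSF-1 visible.
3. Time decondensation and measure chromosomal against nucleoplasmic PSF-1, taking cutoffs from the controls.

If the chromosomes stay compact without PSF-1, while licensing and nuclear PSF-1 are normal, screen against GINS and other assembly proteins. If PSF-1 stays on them, confirm that CDC-45 does too, and redirect the project toward activation. In that case, first ask whether your protein needs assembled CMG to bind chromatin, as the known activators do.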